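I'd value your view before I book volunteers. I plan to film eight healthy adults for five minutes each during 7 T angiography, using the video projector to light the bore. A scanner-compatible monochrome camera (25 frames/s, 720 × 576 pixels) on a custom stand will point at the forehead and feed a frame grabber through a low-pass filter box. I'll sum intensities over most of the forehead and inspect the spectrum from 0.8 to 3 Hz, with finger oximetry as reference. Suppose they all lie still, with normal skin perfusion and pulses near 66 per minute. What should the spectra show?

I start with whether there is enough signal. Each pulse changes the light reflected from skin by roughly a few tenths of a percent. A monochrome camera dilutes the favourable green contribution, but summing many thousands of pixels over five minutes should lift that well above sensor noise, even in a fairly dim bore.

Could projector flicker alias into the band? At 25 frames/s, 60 Hz folds to 10 Hz, 120 Hz to 5 Hz, and 50 or 100 Hz to near zero. An unusual modulation frequency could intrude, but I have no reason to expect one with a steady white image.

I also wonder about scanner vibration and interference. These are mostly much faster than the pulse, and the filtered cable and large averaging area should limit them. Slower sequence periodicity might add a narrow line, but it would not follow the oximeter.

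So I expect a clear peak near 1.1 Hz, matching each volunteer's oximetry and slightly broadened by heart rate variation, often with a weaker harmonic near 2.2 Hz. Breathing and drift should lie mostly below 0.8 Hz. I'd book the volunteers, keeping the projector image static and the camera's exposure and gain fixed.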